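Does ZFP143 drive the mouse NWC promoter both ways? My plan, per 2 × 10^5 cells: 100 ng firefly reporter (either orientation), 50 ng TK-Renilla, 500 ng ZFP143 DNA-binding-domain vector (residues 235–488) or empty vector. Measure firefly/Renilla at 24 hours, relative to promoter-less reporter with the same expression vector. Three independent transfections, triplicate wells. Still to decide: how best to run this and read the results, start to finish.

Dominant-negative competition was developed for modular transcription factors. It assumes that DNA binding survives removal of the activation region, and that the normalizing promoter is largely indifferent. ZFP143 fits: residues 235–488 contain its zinc fingers but lack the N-terminal activation domains, and TK depends chiefly on Sp1 and CCAAT elements.

Could 500 ng of vector suppress expression nonspecifically? To mimic competition, burden would have to lower NWC-driven firefly substantially more than both Renilla and promoter-less firefly. Shared effects largely cancel, so this is unlikely. Dim promoter-less readings could add noise, but inspection of raw counts will reveal that.

The plan can therefore run as written. Transfect forward, reverse and promoter-less reporters with each expression vector, keeping total DNA at 650 ng. Lyse at 24 hours, subtract untransfected blanks and calculate firefly/Renilla. Average the triplicates, divide by the matching promoter-less value, and compare domain with empty vector across the three transfections.

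Activity above background in both orientations shows bidirectionality. A fall in both, with reasonably steady Renilla, is the likeliest outcome and supports ZFP143 driving both directions. A fall in only one supports that direction alone, while no change is interpretable only after confirming expression of the domain. Binding-site mutants would further establish direct action.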